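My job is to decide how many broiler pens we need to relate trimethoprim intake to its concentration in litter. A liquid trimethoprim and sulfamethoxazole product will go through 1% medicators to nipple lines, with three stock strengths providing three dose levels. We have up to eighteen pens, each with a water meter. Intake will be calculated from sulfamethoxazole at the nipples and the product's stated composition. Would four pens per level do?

Any power calculation assumes I know how far apart the doses are. These will be borrowed from a companion compound, downstream of a tank holding both at a hundred times drinking strength. Under such conditions a sparingly soluble ingredient may settle out while the other passes on, and adding more product needn't deliver more of it.

In lamb housing, trimethoprim can fall to around 5% of target at the trough with sulfadimethoxine close to full strength. Precipitation is the likely reason, though the stock can be fresh and look homogeneous. I can't transfer that figure to another formulation in a poultry shed, but I have grounds to check. If our three levels collapse into similar low doses, we might conclude that litter concentrations hardly respond to intake. More pens would only make that error more precise.

I'll hold off on the number until we've run the lines without birds, drawing water at the expected drinking rate. Each stock strength gets a full renewal interval in shed water at shed temperature. I'll assay both drugs in the stock and at near and far nipples at about 1, 4, 8 and 12 hours and before renewal. Replication will rest on the measured trimethoprim spacing, and in the main experiment each drug's intake will come from its own assay at the nipple.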